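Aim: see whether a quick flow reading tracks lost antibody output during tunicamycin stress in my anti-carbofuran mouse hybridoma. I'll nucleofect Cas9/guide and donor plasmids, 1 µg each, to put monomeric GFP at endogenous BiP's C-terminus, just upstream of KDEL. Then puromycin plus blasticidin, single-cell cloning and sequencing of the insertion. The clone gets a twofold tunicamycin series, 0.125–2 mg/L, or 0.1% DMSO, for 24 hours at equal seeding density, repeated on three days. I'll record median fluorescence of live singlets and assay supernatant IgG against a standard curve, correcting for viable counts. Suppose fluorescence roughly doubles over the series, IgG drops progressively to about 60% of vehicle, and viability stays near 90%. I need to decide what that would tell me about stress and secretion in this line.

Let's follow one cell from the finished clone. It has spent weeks folding antibody with some or all of its BiP carrying GFP, so we should ask whether the tag itself harms output. The GFP is monomeric, KDEL remains terminal for retrieval, and the cell has grown into a secreting clone. Vehicle cells also carry the tag, so a constant handicap cancels. To explain a graded 40% loss, tagging would have to markedly sensitise the cell to tunicamycin, which seems unlikely when the drug can readily do this alone. A parental comparison would matter mainly for transferring the exact percentages.

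Now we add the drug. Over the first hours, the cell runs down its glycan precursors, new glycoproteins misfold, and translation slows. BiP transcription rises, and fluorescent protein accumulates over the following hours. Because BiP is long-lived, a brief wash and wait at the cytometer won't erase the signal. Meanwhile, the supernatant contains everything secreted since dosing, including output before the drug took hold, so the final secretion rate may be somewhat below the daily average.

Could our cell simply be dying or dividing less? Viability near 90% leaves too little death to explain the drop, and we correct for viable counts. If growth slows, dividing by endpoint counts actually flatters the treated cells, so it wouldn't manufacture this loss.

We can therefore take the result at face value: tunicamycin induces ER stress, roughly doubling tagged BiP, while living cells deliver about 40% less IgG. The extra chaperone marks a stress response that has not preserved output. Plotting fluorescence against IgG per viable cell gives us a usable quick indicator of lost secretion in this clone at 24 hours. It doesn't show that BiP causes the loss, and another stressor would need its own calibration.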